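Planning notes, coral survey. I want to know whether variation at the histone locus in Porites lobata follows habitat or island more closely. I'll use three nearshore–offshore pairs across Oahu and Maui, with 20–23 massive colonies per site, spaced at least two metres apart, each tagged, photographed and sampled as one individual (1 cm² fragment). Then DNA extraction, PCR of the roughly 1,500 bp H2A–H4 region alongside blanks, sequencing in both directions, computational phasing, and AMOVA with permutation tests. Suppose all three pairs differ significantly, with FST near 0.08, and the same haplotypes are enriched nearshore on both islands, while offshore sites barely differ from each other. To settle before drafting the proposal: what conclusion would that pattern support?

AMOVA responds to differences in haplotype frequency among the sampled colonies, whatever produced them. If habitat were irrelevant, the expected result would be little structure, structure by island, or local differences with no consistent direction.

Repeated sampling of one genotype could create such local differences, because Porites fragments can survive and establish beyond two metres. With about twenty colonies per site, a clone sampled five or six times could contribute appreciably to an FST of 0.08. However, separate massive colonies at this spacing are unlikely to be so dominated at every site, and fragments do not plausibly travel between Oahu and Maui. Chance cloning would inflate different haplotypes in different places. It would have to favour the same ones at all three nearshore sites to mimic this result, so it is an unlikely explanation.

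The sequence traces also pool many tandem histone copies, so computationally phased haplotypes are approximations to conventional diploid alleles. That can affect the exact FST, but the same procedure applied to all samples should not invent a repeated habitat difference. Any real enrichment should also be visible in the unphased genotypes.

Finally, massive Porites include lineages that look alike, and their sorting by habitat could give the same signal as selection within one interbreeding population. This is plausible and limits claims about mechanism, although the sequence variation would still be following habitat.

The pattern would support the conclusion that, across these sites, variation at the histone locus follows habitat more closely than island. The strongest evidence is the recurrence of the same nearshore haplotypes on both islands while offshore sites remain similar, which argues against simple isolation by distance. The proposal can state that association and present habitat selection as a hypothesis, without claiming that histone variants are themselves adaptive. Genome-wide markers to resolve lineages, followed by reciprocal transplants, would test the cause.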